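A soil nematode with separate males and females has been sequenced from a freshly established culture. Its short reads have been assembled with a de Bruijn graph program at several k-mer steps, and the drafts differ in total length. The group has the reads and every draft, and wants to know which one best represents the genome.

Reads sample two haplotypes. Their k-mer spectrum estimates haploid size G and heterozygosity H, so B mapped bases should give depth D = B/G.

Where alleles assemble separately, each attracts its own reads, so depth approaches D/2 and SNPs disappear. Splitting half the genome therefore adds half its length, masking any sequence lost. Where two paralogs merge, depth approaches 2D and their differences become SNPs.

Hence remap, deduplicate, call variants, and choose a contiguous draft with length near G, depth near D, and SNPs per base near H. Check every setting, since one increment can shatter an assembly.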